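A biochemist would ordinarily take a protein that stays in water, instead of entering detergent, to lack a lipid anchor. But aggregated proteins can stay behind with their anchors intact, probably because the lipid is trapped within the clump. Denaturing them first reveals it. More generally, a test that needs contact with one group undercounts whenever that group is covered.

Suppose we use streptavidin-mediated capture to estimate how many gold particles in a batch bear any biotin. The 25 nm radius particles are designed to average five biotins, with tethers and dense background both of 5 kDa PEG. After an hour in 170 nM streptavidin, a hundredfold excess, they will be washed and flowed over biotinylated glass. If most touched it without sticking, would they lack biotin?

Notice that absence would be inferred from the behaviour of one small group in a packed layer. Concealment gives the same negative result.

| Part | Anchor test | Particle test |
|---|---|---|
| Group sought | Lipid | Biotin |
| Must contact | Detergent | Streptavidin |
| Probable cover | Aggregated protein | Equally long PEG |
| False conclusion | No anchor | No biotin |

The assay would underestimate the biotin-bearing fraction. In an equal-length brush, streptavidin associates at only about 10²–10³ M⁻¹s⁻¹, so most particles can have biotin and still carry no protein, even at this excess.

Denaturation has no direct equivalent here. For the existing batch, repeat the loading at 1.7 µM and vary the time. Capture should climb if binding was merely slow. For new batches and a saturated reference, put the 5 kDa tether in a 3 kDa background. Judge loading by initial capture rates relative to that reference, with particle concentrations matched, a blocked control subtracted, and rates well below the transport limit.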